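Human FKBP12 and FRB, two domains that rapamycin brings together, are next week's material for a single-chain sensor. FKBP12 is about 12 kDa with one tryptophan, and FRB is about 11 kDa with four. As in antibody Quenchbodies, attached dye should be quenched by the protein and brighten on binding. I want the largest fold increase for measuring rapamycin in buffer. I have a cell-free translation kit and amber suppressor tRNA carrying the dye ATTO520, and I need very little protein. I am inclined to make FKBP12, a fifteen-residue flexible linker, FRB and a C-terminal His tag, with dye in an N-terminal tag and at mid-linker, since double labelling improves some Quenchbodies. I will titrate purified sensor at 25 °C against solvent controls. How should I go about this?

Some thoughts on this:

Fold increase is bound brightness divided by free brightness, so quenching helps only if rapamycin relieves it. ATTO520 can be quenched by contact with tryptophan or by stacking against a second dye, and I need to ask whether binding would interrupt either.

FKBP12's single tryptophan lies at the bottom of its rapamycin pocket, and one of FRB's four lies at its binding surface. Rapamycin covers both, so a tethered dye that visits those sites could be displaced and brighten. FRB's other tryptophans may, where accessible, quench in both states. Counting tryptophans therefore cannot identify the best position, though a single dye has a plausible switch.

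The second dye is more doubtful. In an antibody fragment, antigen binding stabilizes the paired variable domains and can expel dyes from between them. Here, the N-terminal and mid-linker dyes would sit on flexible tethers flanking one small, already folded domain. Rapamycin barely changes FKBP12's shape and draws the protein together, so nothing obviously forces the dyes apart. They could remain stacked after binding, and stacking could compete with the tryptophan contacts that provide the switch. Tightening the linker might separate them, but I would not rely on that. The risk is a sensor that is dim in both states.

Double amber suppression also lowers yield, but you need little protein, and the C-terminal His tag selects against truncated products. Binding itself worries me little, since rapamycin binds FKBP12 tightly and fifteen flexible residues should allow the tethered FRB to dock.

My choice would be a single ATTO520 per chain, starting with the N-terminal tag. Because dye reach is hard to predict, I would make that construct in both domain orders, and include the mid-linker-only and your double-labelled versions in the same small titration against solvent controls. I think a single label is more likely than not to win, though I am unsure which position will. Keep whichever gives the highest ratio of saturated to rapamycin-free fluorescence.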